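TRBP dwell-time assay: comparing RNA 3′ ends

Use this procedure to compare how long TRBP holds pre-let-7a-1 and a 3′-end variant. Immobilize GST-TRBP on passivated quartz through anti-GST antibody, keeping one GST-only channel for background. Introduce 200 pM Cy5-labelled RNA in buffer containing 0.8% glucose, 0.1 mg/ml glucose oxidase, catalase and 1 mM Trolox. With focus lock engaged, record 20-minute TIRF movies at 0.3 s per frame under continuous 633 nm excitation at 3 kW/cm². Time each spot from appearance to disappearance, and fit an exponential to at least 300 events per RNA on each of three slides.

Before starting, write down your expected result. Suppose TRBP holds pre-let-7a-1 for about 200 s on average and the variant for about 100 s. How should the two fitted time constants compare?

The two time constants will be nearly identical and probably only seconds long, because Cy5 will bleach well before either RNA dissociates.

A spot disappears through whichever happens first, so 1/τ(observed) = 1/τ(bound) + 1/τ(bleach). Recovering the twofold difference requires dye survival well beyond 200 s. At 3 kW/cm², however, each Cy5 is excited roughly a million or more times per second. Even with oxygen scavenging and Trolox, a rough lifetime is seconds to perhaps tens of seconds. For an illustrative bleaching time of 10 s, true dwells of 200 s and 100 s would read as 9.5 s and 9.1 s. That gap is smaller than the roughly 6% uncertainty from 300 events, and the RNAs would wrongly appear equivalent.

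Change the illumination before collecting data. Reduce the intensity to tens of W/cm² and take one frame every 2 to 5 s, shuttering the laser between frames. Measure bleaching with permanently tethered Cy5-RNA under the same settings, aim for survival beyond 1,000 s, and subtract that rate from each observed disappearance rate.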